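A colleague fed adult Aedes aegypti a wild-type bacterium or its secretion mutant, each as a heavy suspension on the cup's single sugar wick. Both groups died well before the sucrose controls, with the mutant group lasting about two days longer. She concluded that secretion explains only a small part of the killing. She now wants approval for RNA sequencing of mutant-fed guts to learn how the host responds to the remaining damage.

The sequencing should wait, because the remaining mortality may depend on having nothing clean to drink. Only her controls had clean liquid. Water restriction can take far more days from hosts of an attenuated strain than from hosts that die quickly anyway, so a nearly harmless mutant can appear lethal. The mechanism is untested, and she needs to check whether her strain behaves this way.

She should split one cohort so that all three treatments run with and without a second wick of sterile water, set well apart and replaced daily. Sugar renewal should be identical throughout, with no clean sugar in exposed cups. Selective plating of about six spare guts per group after one or two days, and again later, will track infection.

She should then calculate each treatment's gain in median survival from water and test the strain-by-water interaction, accounting for cup and cohort. If watered mutant hosts still die early, the sequencing has a basis. If they match controls at undiminished gut loads, she would risk profiling water stress. If loads fall, lower exposure or clearance is also possible.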